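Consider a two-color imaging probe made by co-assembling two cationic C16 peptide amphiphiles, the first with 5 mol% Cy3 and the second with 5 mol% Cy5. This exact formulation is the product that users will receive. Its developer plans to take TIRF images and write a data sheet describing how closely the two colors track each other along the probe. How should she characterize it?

**1. When would a single dye assignment be inadequate?**

It would be inadequate if she used the correlation to rank how well the underlying monomers mix. In fibers of this family, putting each dye on the opposite monomer changes both the mean and the distribution of the correlation. Such a ranking calls for imaging both assignments, and by default is made qualitatively with circular dichroism and hydrogen/deuterium exchange on unlabeled samples.

**2. Which fact settles her case?**

The labeled fiber is the product. A correlation describes a labeled sample and its measurement, and that is exactly what her data sheet covers. Any influence of the dyes belongs to the probe that users will see. She infers nothing about unlabeled or oppositely labeled fibers.

**3. What should she measure and report?**

She should image several independent preparations, calculate the correlation along each fiber, and give the mean, the distribution and the variation between preparations. With the formulation and imaging conditions stated on the sheet, she should go ahead with her one assignment.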